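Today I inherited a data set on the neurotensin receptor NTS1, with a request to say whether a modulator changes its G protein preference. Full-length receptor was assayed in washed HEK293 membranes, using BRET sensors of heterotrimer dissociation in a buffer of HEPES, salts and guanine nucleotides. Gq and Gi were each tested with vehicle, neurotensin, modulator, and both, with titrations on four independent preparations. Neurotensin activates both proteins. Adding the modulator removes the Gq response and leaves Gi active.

One response disappears under one ligand condition, so I should think about what surrounded the receptor. With purified protein in detergent, that pattern can come from the micelle, and I would need to repeat the comparison in lipid before crediting the ligand. These measurements were made in cell membranes. The receptor was already in a bilayer, so that concern does not apply, and moving it into bicelles would answer nothing I have been asked. I will do the ordinary analysis.

First, I will calculate the BRET ratio for each well as acceptor emission divided by donor emission. Dissociation lowers that ratio, so activation is a fall relative to vehicle. I will average technical replicates within each preparation, leaving four independent values per condition.

Second, I will fit the concentration-response curves and check that the responses reach their plateaus. I want to distinguish a collapsed Gq maximum from a curve that has merely shifted to the right.

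Third, for each G protein, I will compare the three treatments at saturation with vehicle using Dunnett's test, with preparation as a blocking factor. I will also estimate the difference between neurotensin alone and the combination directly, with a confidence interval, because failing to differ from vehicle does not itself demonstrate a decrease.

Fourth, I will look at the modulator-only wells to see how much of the remaining Gi activity the compound produces by itself, and plot both pathways side by side with every preparation visible.

If the numbers bear out the pattern, I will report ligand-directed selectivity: in HEK293 membranes, the modulator suppresses neurotensin-driven Gq activation while Gi activation persists. I will name the construct, sensors and concentrations so that the scope is clear. The data in hand are enough to answer the request, and I can start fitting this afternoon.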